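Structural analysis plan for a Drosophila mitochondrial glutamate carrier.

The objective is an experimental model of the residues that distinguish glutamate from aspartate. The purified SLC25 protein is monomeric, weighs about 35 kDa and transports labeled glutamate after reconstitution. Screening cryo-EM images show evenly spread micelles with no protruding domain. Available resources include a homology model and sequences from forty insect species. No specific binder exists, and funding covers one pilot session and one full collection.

Constructs will be chosen for rigidity of marker attachment. A BRIL–Fab marker supplies enough mass, but its junctions may flex and average away the side chains we need, so it will be our fallback.

The primary construct will carry the nanobody epitope from the helix 4–5 loop of uncoupling protein 1, provided the fly loop is comparable in length, variable among insects and tolerant of mutation. Guided by superposition, we will transfer the full segment between points of backbone agreement, in register and linker-free. Adjacent supporting and nanobody-contacting positions will also be converted to donor residues.

The matching nanobody will receive the TC-Nb4 framework residues needed to bind NabFab, a universal anti-nanobody Fab. Chimera, nanobody, NabFab and the elbow-stiffening anti-Fab nanobody must coelute, and expression and transport must resemble wild type.

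Because transfer across the family is untested, full collection will depend on the pilot showing detail in the transmembrane helices. Fab sharpness alone will not qualify. The grafted region will be excluded from biological conclusions.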